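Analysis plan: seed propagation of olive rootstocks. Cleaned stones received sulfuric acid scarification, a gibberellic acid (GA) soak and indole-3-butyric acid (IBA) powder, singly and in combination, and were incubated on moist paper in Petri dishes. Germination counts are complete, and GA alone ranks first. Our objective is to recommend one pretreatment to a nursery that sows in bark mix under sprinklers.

The recommendation will await a nursery sowing. Dishes hold GA against the stone, whereas sprinklers may wash it away before enough enters unscarified seed. That mechanism is unproven, but rankings can reverse, so no component will be eliminated yet. We will sow about 70 stones per group under normal irrigation: untreated, each single treatment, acid plus GA, and acid followed by GA and then IBA. After at least two months, longer if emergence continues, we will compare live seedlings per stone sown using a binomial model and select on that result.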